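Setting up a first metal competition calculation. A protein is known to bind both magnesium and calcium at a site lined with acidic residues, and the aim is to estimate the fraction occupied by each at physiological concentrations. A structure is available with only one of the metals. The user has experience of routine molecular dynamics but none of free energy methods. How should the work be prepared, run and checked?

I would alchemically transform magnesium into calcium, once in the site and once in water. Site minus water gives ΔΔG, with positive values favouring magnesium.

1. Choose ion parameters tested against carboxylate binding, with their matching water model, since defaults often overbind. Charge scaling helps, but a uniform factor of 0.8 can underbind calcium and falsely favour magnesium. If you scale, calibrate each metal against acetate, starting from 0.80 for magnesium and 0.85 for calcium, applied to both ion and partner. Practise on the water leg.
2. Check protonation states, retain coordinating waters, and build the second complex by swapping metals. Equilibrate each for 50 to 100 ns, expecting six oxygen ligands for magnesium and usually seven for calcium.
3. Run 15 to 20 windows of 5 ns, with three repeats starting from each complex. No atoms vanish, so soft cores are unnecessary. Different scaling factors break this simple cycle, so in that case calculate each metal's standard binding free energy separately and subtract.
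4. Analyse with MBAR, checking overlap and agreement within about 2 kJ/mol. Magnesium exchanges ligands over microseconds, so disagreement between directions usually calls for biasing coordination.
5. Calculate the calcium to magnesium occupancy ratio, r = ([Ca]/[Mg]) exp(−ΔΔG/RT). Use free concentrations: about 0.5 to 1 mM magnesium, with 100 nM calcium in resting cytosol or 1.2 mM outside cells.

Calcium's share of occupied sites is r/(1 + r). The empty fraction requires one absolute affinity, preferably measured.

Report a range, because 6 kJ/mol shifts r tenfold, and test a similar protein of known selectivity. If that fails despite good sampling, try a polarisable model such as AMOEBA.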